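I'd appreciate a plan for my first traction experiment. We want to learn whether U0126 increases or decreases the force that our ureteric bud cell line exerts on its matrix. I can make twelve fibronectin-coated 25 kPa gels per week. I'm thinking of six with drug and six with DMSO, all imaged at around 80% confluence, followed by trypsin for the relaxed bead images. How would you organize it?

Split the twelve gels into four sets of three: DMSO and U0126 at about 80%, and DMSO and U0126 at 100%.

At 80% alone, you would conclude that the drug reduces traction. In closed sheets of this line on these gels, however, treated cells outpull controls. Expect control traction there to be only a little over a third of its 80% value, with no detectable change in treated cells.

Seed one passage at two densities on a single gel batch, dose for the same duration, and image everything on the same day. This matters because confluence itself isn't proven to lower the control baseline, and variation between culture runs could shift it too.

Calculate root mean square traction within the cell-covered area, keeping fields with gaps apart from closed ones. Count cells per area as well, since equally covered gels can differ in crowding. Repeat in independent weeks and plot all four groups in pascals.

If controls differ while treated cells stay level, make that your finding, and give the drug's direction separately for each coverage.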